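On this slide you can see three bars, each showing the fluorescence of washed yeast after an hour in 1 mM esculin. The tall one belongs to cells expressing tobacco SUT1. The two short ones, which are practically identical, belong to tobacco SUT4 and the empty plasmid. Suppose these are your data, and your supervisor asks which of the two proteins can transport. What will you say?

Those bars arise from transported esculin plus background. A low-affinity carrier is mostly empty at 1 mM, so its contribution can vanish entirely while high-affinity SUT1 shines. You cannot judge SUT4 yet. Repeat at 8 mM and pH 5, including the empty plasmid. Then confirm that 20 mM sucrose cuts uptake more than glucose or sorbitol does. Labs have had mixed success with this, so check a concentration series yourself. If the bar never rises, try radiolabelled sucrose before you call the protein dead.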